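A gating control in flow cytometry is meant to show where negative cells end. Omitting the lineage antibodies fails in older mouse marrow cultures, where mast cells bind antibodies indiscriminately and get counted as other blood lineages. Only a matched antibody of irrelevant specificity reveals this binding. In general, removing a reagent removes its incidental effects too, so these get attributed to its specificity.

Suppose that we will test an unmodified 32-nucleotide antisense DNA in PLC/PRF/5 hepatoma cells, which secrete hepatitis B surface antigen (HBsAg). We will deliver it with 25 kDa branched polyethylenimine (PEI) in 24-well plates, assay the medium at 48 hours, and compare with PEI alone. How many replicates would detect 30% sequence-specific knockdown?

The PEI-only well, like the tube without antibodies, lacks the material as well as its specificity. Anything that a PEI-DNA particle does regardless of sequence will count as knockdown, and replication will only make that overestimate more precise.

In some producer cells, branched PEI carrying unrelated DNA of this length lowers secreted HBsAg by about half without toxicity. PEI alone, naked oligonucleotide and PEI with plasmid all miss the effect. The evidence comes mainly from one line, so treat it as a suspicion here.

Before fixing the replicate number, run a pilot with a non-targeting, unmodified, single-stranded 32-mer at the same dose and PEI-to-DNA mass ratio. Try both oligonucleotides with a second carrier too. Define knockdown as 1 − T/C, where T and C are the targeting and matched control signals. Then use the variation in T/C between independent transfections to calculate how many will distinguish 0.7 from 1.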